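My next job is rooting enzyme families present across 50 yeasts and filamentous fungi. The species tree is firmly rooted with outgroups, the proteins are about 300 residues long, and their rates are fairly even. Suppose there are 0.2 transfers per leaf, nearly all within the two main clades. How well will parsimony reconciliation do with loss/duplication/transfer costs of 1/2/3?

Most people would worry about the species root, but the outgroups take care of that. What holds my attention is scoring candidates with an event that can excuse nearly any mismatch. If excuses come cheaply, bad candidates may score well, though that mechanism is unproven.

Transfer is the excuse here. In prokaryotes, rates this high make reconciliation roots unreliable, and heavier transfer draws them tipward. I suspect the same in fungi, which would make recent offshoots look basal.

I'll borrow the prokaryotic advice: raise the costs to 1/2/5 despite the frequent transfer, and prefer minimal ancestor deviation (MAD) rooting above roughly 0.05 transfers per leaf, or 0.1 for nearly error-free trees. To test my suspicion, I'll root both ways and compare the ratio of smaller to larger root clade with the species tree's. If reconciliation alone gives far more lopsided splits, I'll keep the MAD roots.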